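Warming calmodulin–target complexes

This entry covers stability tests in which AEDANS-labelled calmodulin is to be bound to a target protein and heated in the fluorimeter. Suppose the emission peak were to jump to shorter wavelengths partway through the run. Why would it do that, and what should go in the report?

Skeletal myosin heads with AEDANS-labelled LC1 show such a jump, and that chain is roughly 5 nm bluer when detached. Detachment or burial might be responsible there. Calmodulin needs its own test.

1. Eliminate loose dye, which adds red emission.
2. Compare lone calmodulin with unheated complex in matched, repeated scans, then heat it, to see whether detachment could shift emission blue.
3. If it is never bluer, investigate burial or aggregation, since detachment cannot suffice.
4. Otherwise, list both causes unless separately measured detachment explains the jump's timing and height.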